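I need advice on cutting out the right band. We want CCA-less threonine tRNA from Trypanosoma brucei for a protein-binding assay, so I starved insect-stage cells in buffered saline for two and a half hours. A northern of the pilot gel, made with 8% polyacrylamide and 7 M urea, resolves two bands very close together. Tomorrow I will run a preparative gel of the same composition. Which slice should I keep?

Most people would cut the lower band, but that would probably give you intact tRNA. In this system, the CCA-less form runs slightly higher despite being three nucleotides shorter. Collect both slices separately and identify them by their ends. Deacylate a little of each eluate, ligate an adapter using a splint that requires the full tail, and blot beside unligated controls. Only intact tRNA should shift. Keep the fraction that stays put, which should be the upper one, provided the other fraction shifts to show that the ligation worked.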